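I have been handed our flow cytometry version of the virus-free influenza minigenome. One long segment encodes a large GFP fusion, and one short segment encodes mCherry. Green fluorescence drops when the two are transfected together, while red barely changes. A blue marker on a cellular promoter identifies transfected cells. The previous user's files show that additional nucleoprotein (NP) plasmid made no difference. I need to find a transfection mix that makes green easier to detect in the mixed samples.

I should raise NP and all three polymerase plasmids in proportion, then judge the mix by green intensity itself. NP being sufficient at baseline does not mean it will suffice with more polymerase. Polymerase alone can reduce expression, particularly from a long template.

I will compare baseline, extra NP, extra polymerase and both, at constant total DNA, with each reporter separately and together. Gating on blue keeps dim cells in the analysis, whereas gating on red would select on something the treatment affects.

After compensation and background subtraction, I will divide each mean intensity by its baseline counterpart. For balance, I will calculate R = (green together / red together) / (green alone / red alone). R can climb simply because green alone collapses, so I will inspect all four values and distrust R near autofluorescence. Only brighter green in the mixed samples counts as rescue.

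The evidence behind my expectation is narrow, and NP shortage is an unproven explanation. A replicated pilot will show how large any gain is here.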